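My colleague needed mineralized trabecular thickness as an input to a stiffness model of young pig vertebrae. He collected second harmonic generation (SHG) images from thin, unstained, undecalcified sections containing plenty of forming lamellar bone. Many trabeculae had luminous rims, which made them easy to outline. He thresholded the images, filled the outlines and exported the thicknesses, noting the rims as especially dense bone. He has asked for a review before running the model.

The outlines need revising, because those rims are probably deep osteoid. In this preparation, expect that unmineralized layer to give more SHG than mature bone, although it holds far fewer fibrils. Molecular order seems sufficient for the signal, and mineral may dim the bone. Each included rim adds roughly 8 µm, so the model would treat soft matrix as bone and overestimate stiffness.

He should take backscattered electron images of the exact sections already imaged, as adjacent cuts will not match closely enough. He should then register each pair using osteocyte lacunae. Matching the outer edges could hide the error, since osteoid may be invisible in high-energy backscatter. Bordering matrix with SHG but little mineral should be marked as provisional deep osteoid, and thickness should be measured between the mineral boundaries.

Subtracting a fixed width would not work, because the band varies and is sometimes absent. The brightness pattern also rests on limited evidence, so he should inspect the overlays for every pig.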